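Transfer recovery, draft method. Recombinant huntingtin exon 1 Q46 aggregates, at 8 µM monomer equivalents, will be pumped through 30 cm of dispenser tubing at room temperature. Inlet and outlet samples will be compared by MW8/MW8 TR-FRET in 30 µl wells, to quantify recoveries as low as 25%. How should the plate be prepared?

Comments. This method measures a remainder without removing free label. Wherever detection depends on closely paired labels under those conditions, small remainders can become invisible, probably because background swamps them. An overdiluted outlet sample would thus suggest that the tubing had trapped everything, and at low nanomolar levels the inlet would probably be blank too.

MW8/MW8 TR-FRET covers about two log units, upward from roughly 40 nM. It lacks the picomolar reach of this pair in washed electrochemiluminescence, so dilute sparingly.

1. Dilute both samples fivefold in buffer containing albumin and Tween-20.
2. Combine 15 µl with 15 µl mix containing 5 ng MW8-terbium and 50 ng MW8-d2. This gives 800 nM for the inlet and 200 nM at 25% recovery.
3. Since limits vary between setups, confirm by twofold titration that both concentrations respond proportionally before testing the tubing.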